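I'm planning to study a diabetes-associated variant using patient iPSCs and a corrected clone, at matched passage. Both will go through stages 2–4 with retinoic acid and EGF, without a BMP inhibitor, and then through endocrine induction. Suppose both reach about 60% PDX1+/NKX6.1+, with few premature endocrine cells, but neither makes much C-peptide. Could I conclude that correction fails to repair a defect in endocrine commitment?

Not from that result. You would be certifying your starting material by its appearance at a halfway point, and a system can get that far while lacking what the next step demands. Fly larvae with weakened hormone synthesis can manage one moult on extra cholesterol and still go no further, so that moult exaggerates their recovery.

Your 60% is a similarly modest achievement. If it overstates the competence of both cultures, you would blame the genotype for a failure of the protocol, and might miss a real benefit of correction.

Without BMP inhibition, double-positive cells can also express intestinal genes, possibly through posterior patterning, and yield almost no beta-like cells. Scarce premature endocrine cells don't exclude this. Stain PDX1, NKX6.1 and CDX2 together at stage 4, and measure CDX2 within the double-positive population. If it is common, try 50 ng/mL Noggin across stages 2–4 in both clones, checking that progenitors still form. Don't substitute a stage 2 pulse of LDN193189, which lowers CDX2 without improving induction. Interpret the genotypes only under conditions where a healthy control line, run alongside, gives good C-peptide+/NKX6.1+ yields.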